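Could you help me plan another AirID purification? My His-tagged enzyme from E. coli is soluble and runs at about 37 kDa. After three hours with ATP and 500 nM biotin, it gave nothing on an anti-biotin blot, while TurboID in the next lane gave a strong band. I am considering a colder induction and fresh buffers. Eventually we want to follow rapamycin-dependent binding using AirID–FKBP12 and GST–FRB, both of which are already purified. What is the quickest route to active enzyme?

Active unfused AirID normally gives no detectable band at its own size on an anti-biotin blot. TurboID labels itself readily, so its lane shows that your detection works but sets no standard for AirID. You may already have active enzyme, and you should test it on another protein before purifying more.

1. Probe with anti-His to confirm that the 37 kDa protein is your enzyme.
2. Obtain a protein carrying AviTag, the BirA acceptor peptide, that runs well away from 37 kDa. Incubate it with your preparation, ATP and biotin. Include a tube without enzyme, because acceptor proteins made in E. coli can already carry some biotin.
3. Blot for biotin. If the substrate's signal rises clearly above that control, keep the preparation. This establishes ligase activity only, which wild-type BirA also has.
4. To test proximity labelling, mix AirID–FKBP12, GST–FRB and rapamycin for one hour at 26 °C. Add 500 nM biotin, supply ATP, and continue for three hours.
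5. Run controls with rapamycin omitted, with free AirID replacing the fusion, and with GST replacing GST–FRB. Load the untreated proteins too, to identify any biotinylated bacterial contaminants.
6. Read the signal at the size of GST–FRB, confirming its position with anti-GST because it runs close to free AirID. Choose a labelling time that gives a clear partner band with the controls near background. AirID–FKBP12 may also acquire biotin, as bait fusions can.

Should the acceptor protein be labelled while GST–FRB stays blank, check binding, try AirID at the other end of FKBP12, and consider whether lysines are within reach. Should both stay blank, replace the biotin and ATP, and then consider a new purification.

Why free AirID stays unlabelled is unresolved, though it may lack accessible lysines. The evidence is narrow enough that more biotin or a longer exposure could reveal a trace. You can try both, but neither is needed to decide whether this preparation works.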